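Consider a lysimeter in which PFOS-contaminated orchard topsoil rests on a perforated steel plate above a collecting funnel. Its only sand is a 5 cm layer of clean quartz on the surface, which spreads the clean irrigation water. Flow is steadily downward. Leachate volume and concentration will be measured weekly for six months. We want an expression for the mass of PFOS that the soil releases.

Sum concentration times volume over the collections, and take that as the release. The justification comes from following PFOS along its route.

Collection i has volume Vᵢ and concentration Cᵢ, so it contains a mass CᵢVᵢ. Anything that has left the base of the soil has either been collected or is still on the way. Conservation of mass gives

R = ΣCᵢVᵢ + S,

where R is release and S is the PFOS gained by any bed between soil and collector.

S matters when leachate seeps through a thick layer of drained quartz sand. Such a layer retains PFOS and delays the main breakthrough by months, leaving the early sum well short of R.

Here, however, the sand is upstream. It receives clean water, and the steady downward flow carries PFOS away from it. Leachate never crosses it, so S = 0 and

R = ΣCᵢVᵢ.

Retention within the soil is part of the behaviour being measured and needs no correction. With concentrations in ng/L and volumes in litres, R is in nanograms. Keep the spreading layer and report the simple sum.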